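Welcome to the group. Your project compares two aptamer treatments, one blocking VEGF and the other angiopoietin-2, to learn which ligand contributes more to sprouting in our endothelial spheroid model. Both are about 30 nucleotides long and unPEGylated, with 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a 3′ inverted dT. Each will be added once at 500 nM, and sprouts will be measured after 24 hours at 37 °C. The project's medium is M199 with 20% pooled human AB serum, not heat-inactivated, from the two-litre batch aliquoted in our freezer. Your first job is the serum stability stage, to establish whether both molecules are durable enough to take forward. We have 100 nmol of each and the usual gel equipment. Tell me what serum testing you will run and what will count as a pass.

The exposure I need to reproduce is 24 hours at 37 °C in our own medium. Freezing and storage may have lowered the serum's nuclease activity, so would fresh serum be a fairer test? For predicting survival in blood it might, but the spheroids will see this frozen batch, and two litres should cover the project. Neat or animal serum could reject a molecule that would serve us perfectly well.

Once in the medium, each aptamer meets 3′ exonucleases, which the inverted dT impedes, and endonucleases, which the 2′ substitutions largely resist. Any unmodified purines remain possible cutting sites, and unequal decay could masquerade as a difference between ligands, so both need measuring. The absence of PEG matters mainly for renal clearance, which a well lacks. Cells could take up or degrade some aptamer, but a few spheroids are unlikely to deplete 500 nM in a day, so I see no need for conditioned medium.

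After sampling, digestion could continue in the tube, though EDTA and freezing will deal with that. Intact aptamer could also stay bound to serum protein and smear or stick in the well, which I might misread as loss. Digesting the protein is a cheap remedy. On the gel, 10 µL provides 5 pmol, about 50 ng at a typical mass of 10 kDa. That is ample for SYBR Gold, so I need no label that might itself be clipped off. The two sequences may stain differently, but each will be compared with its own starting band. A full-length band won't prove blockade, but that belongs to the activity stage.

I'm confident the ordinary test is the right one, and I expect both to pass. I'll incubate each aptamer at 500 nM in M199 with 20% of our AB serum, not heat-inactivated, at 37 °C in triplicate, sampling at 0, 2, 8 and 24 hours. I'll treat all samples, including time zero, with proteinase K and run them on denaturing 20% polyacrylamide beside untreated aptamer. My pass mark is at least 80% of the time-zero full-length band remaining at 24 hours, equivalent to 400 nM. If both meet it, both go forward.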